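Whenever unlike things face one test condition, the one most at home there gains an advantage.

In citrated blood that has rested for half an hour, platelets respond more to an activating peptide if the diluent contains calcium. Minutes after collection, plain saline appears to win instead. Nobody knows why, but the waiting time picks the winner.

Similarly, the enzyme caspase-8 looks poor at cutting gasdermin E, a cell-death protein, in ordinary neutral buffer, yet improves markedly in mild acid. That too is unexplained. What the cases share is a verdict that hangs on an unvaried setting.

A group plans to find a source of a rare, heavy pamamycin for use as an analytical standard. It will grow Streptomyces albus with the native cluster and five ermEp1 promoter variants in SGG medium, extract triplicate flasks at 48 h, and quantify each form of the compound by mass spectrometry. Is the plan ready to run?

The unvaried setting is the extraction hour, which will flatter any strain that has finished by then. Like the blood's resting time or the enzyme's pH, it suits one candidate: the parent peaks at 36–48 h. A useful variant could be written off while still producing.

These supposedly constitutive promoters can shift first production from about 12 h to 24 h, probably through later transcription, and keep it going for extra days. The mixture of forms may change too. The group should replace its single extraction with samples every 12 h to at least 96 h, recording biomass and each form. It should also measure promoter timing, strength and balance individually, since strengthening both operons can raise a rare heavy form while lowering the total.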